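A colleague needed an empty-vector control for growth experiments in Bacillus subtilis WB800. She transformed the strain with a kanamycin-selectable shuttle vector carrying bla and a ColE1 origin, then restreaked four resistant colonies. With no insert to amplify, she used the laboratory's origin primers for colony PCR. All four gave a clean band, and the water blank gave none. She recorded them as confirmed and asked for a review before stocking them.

These clones remain unconfirmed, because plain WB800 should give that band too. Its chromosome holds a pBR322 derivative containing the ColE1 origin, bla, partial tetA, and cat, as does that of WB800N, where neo breaks cat. Her vector could also have recombined into this region, giving kanamycin resistance with no independent plasmid. She should switch to a remnant-free strain such as KO7, or prepare plasmid DNA after lysozyme treatment, processing untransformed WB800 alongside. A clone deserves stocking only if uncut DNA shows free plasmid and its digest fully matches the starting vector, while the host shows neither.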